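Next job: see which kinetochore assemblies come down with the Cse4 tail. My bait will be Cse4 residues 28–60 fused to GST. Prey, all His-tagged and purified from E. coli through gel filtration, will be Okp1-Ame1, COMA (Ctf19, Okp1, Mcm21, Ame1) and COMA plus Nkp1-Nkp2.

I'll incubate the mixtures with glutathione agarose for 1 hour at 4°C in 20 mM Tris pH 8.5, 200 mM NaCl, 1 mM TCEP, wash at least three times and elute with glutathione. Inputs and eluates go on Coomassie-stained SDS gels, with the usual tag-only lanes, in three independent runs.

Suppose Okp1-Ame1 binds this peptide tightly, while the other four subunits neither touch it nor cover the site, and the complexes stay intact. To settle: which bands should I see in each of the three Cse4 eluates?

I'm reading Coomassie stain, which reports any sufficiently abundant protein that stays on the beads and then leaves with glutathione. It doesn't distinguish a subunit touching Cse4 from one carried along by a partner. Since Okp1-Ame1 binds tightly, its site stays exposed and the complexes hold together, the other subunits should come along with it.

Could I get the same bands with no Cse4 binding at all? The prey could stick to GST or agarose, but to mislead me that would have to retain amounts comparable to the real pull-down. With gel-filtered complexes, 200 mM NaCl, repeated washes and a specific glutathione elution, I expect little of that. It would also show up in the tag-only lanes, whereas without binding of any kind I'd see only bait. So I have no reason to change my prediction.

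Could a band be hidden? The bait is roughly 30 kDa and will be heavy, so it or any free GST could crowd Nkp1, at about 27 kDa. Ctf19 and Mcm21 are both about 43 kDa and may run together, depending on their tags. Those overlaps affect how many bands I can count, but the inputs show where each should run, and Nkp2, at about 18 kDa, gives me a well-separated marker for the Nkp pair.

I therefore expect GST-Cse4 in all three eluates. The first should also contain Okp1 and Ame1, at roughly 47 and 37 kDa before tags. The second should contain Okp1, Ame1, Ctf19 and Mcm21, and the third should contain those four plus Nkp1 and Nkp2. Prey subunits should appear in about their input proportions, with the small ones staining more faintly, and the tag-only eluates should show essentially just GST. The extra bands would show that the larger assemblies bind intact, without implying that those subunits contact Cse4.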